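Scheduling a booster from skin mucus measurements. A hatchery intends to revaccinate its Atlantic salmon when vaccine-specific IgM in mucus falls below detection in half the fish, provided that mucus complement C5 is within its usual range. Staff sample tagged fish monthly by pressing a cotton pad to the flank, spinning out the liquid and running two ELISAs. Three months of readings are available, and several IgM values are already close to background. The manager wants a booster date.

Both proteins passed through cotton, and the decision rests on thresholds. Cotton can retain both IgM and C5. Even a constant proportional loss, which might preserve rankings, makes antibody disappear early and C5 look low. Identical handling every month cannot prevent this.

Establish recovery before setting a date. Scrape mucus from about twenty spare fish, including weak and strong responders, and divide each sample into 300 µL aliquots. Load these into 0.45 µm centrifugal filters holding comparable amounts of cotton, medical wipe or gauze, plus one without absorbent. Spin at 13,000 × g for ten minutes at 4°C. Assay matched aliquots on one plate against a dilution curve, and calculate for each protein:

Recovery (%) = 100 × concentration with absorbent / control concentration.

Choose the material with high, consistent recovery separately for each target. Wipes tend to preserve IgM but lose C5, while gauze does the reverse. The evidence covers few products and provides no general correction factor. Resample with the materials that pass, and base the booster date on those readings, because multiplication cannot rescue an undetected value.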